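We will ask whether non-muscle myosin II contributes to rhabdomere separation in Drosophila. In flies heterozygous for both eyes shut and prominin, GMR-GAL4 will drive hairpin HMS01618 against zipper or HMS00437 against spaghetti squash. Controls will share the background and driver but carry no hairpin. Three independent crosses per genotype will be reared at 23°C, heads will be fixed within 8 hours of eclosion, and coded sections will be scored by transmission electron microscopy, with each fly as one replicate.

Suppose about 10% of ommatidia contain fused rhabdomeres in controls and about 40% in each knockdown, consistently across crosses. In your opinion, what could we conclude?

I'll start with the hairpins, which GMR-GAL4 expresses behind the morphogenetic furrow. Could they silence something besides their targets? They could, but these are different sequences against different subunits, the heavy chain and the regulatory light chain. Each would need its own accidental target producing the same phenotype, which is much less likely than both acting through myosin II. Some protein will survive knockdown, but that would understate its contribution.

Next I follow the rhabdomeres, whose apical membranes must part as Eyes shut fills the space between them. Halving eyes shut and prominin makes that separation marginal. The driver can itself disturb the eye, but the controls share it and 23°C limits its effects, so its contribution is already in the 10% baseline.

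From there, could separate rhabdomeres become apparently fused ones? Fixing within 8 hours of eclosion leaves little time for adult degeneration. Fixation or oblique sectioning might obscure a narrow gap, and a section will miss contacts at other depths, but these errors would have to favour both knockdowns by 30 percentage points across independent crosses. I find that implausible with coded sections and counts made per fly.

I would conclude that myosin II contributes to rhabdomere separation, since knocking down either subunit raises fusion about fourfold in this sensitised background. The result leaves open whether knockdown alone causes fusion in otherwise normal flies, which retinal cells need the motor, and whether it acts with Eyes shut and Prominin or in parallel.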